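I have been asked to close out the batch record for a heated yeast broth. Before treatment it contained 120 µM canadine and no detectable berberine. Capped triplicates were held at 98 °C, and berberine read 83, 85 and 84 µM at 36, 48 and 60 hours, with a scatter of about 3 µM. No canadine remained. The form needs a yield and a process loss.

Could the missing material still become berberine? That is a real concern after just a few hours of heating, when canadine has gone but slow intermediates are probably still feeding the product. These readings, however, cover 36 to 60 hours and agree within their scatter, so formation has ended. There was also no starting berberine to subtract.

The ordinary calculation therefore stands. I will enter 84/120, or 70%, as the yield and record the other 30% as process loss. The batch needs no further heating.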